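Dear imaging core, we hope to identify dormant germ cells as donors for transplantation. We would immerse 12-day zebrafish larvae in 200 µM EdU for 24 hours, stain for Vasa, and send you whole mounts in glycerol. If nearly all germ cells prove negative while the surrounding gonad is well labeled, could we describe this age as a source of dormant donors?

Thank you for asking first. You would be defining a cell state by the lack of a label that takes more than division to acquire. Such definitions sweep in active cells that simply cannot report. Fly researchers face this with recombination reporters that stay dark in particular neurons, possibly because the surrounding gene is shut down there.

For you, active germ cells that fail to incorporate EdU would pass as dormant donors. Immersion at this age can leave an expanding germ cell population completely unlabeled despite bright soma. The mechanism is unproven and other groups' experience varies, so please check it in your stock.

Send us siblings fixed at 8, 10, 12 and 14 days for germ cell counts. Stain them for Vasa and phospho-histone H3, using an HRP secondary and fluorescent tyramide, and we will score nucleus-wide signal as well as mitotic figures. Dormancy should give steady counts and few positives. Rising counts would mean that your EdU negatives cannot be called dormant.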